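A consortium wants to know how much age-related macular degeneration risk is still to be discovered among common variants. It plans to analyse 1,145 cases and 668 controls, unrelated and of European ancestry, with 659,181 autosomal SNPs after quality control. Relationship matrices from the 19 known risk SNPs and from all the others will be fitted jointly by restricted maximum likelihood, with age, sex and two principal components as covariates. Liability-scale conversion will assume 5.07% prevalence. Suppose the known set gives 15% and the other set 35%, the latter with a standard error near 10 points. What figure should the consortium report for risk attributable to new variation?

My first question is whether the 35% could be the known signal counted again. The remaining SNPs include neighbours of the 19 risk variants, and the effects at CFH and ARMS2/HTRA1 are large. If I fitted the remaining set alone, it would pick up some of that signal. Here, though, both matrices are fitted together. The known SNPs have their own component, which captures their effects far more efficiently than a few correlated neighbours diluted among about 659,000 markers.

What can still cross over is signal that the index SNPs miss, through imperfect tagging or additional alleles at the same loci. Some of that is itself undiscovered variation. To change my reading, leakage would have to approach the 10-point standard error, equivalent to two thirds of everything the known set explains. My rough expectation is a few points at most. Refitting after removing the regions around the 19 SNPs would measure it, and I would expect little movement.

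I also wonder about ancestry or genotyping differences between cases and controls, since a genome-wide matrix can absorb both. But these are unrelated Europeans, with quality control and principal component adjustment, and nothing given suggests a residual artefact large enough to explain the estimate. The assumed prevalence affects the scale, so I would state it alongside the result.

I would report about 35% of variance in liability as attributable to common variation beyond the 19 known SNPs, with a standard error near 10 points and a rough 95% interval of 15% to 55%, assuming 5.07% prevalence. I would not subtract the 15%, because the joint fit has already separated it. The figure describes variation tagged by this array, including any further signals at known loci, and supports a substantial, though imprecisely measured, amount still to be discovered.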